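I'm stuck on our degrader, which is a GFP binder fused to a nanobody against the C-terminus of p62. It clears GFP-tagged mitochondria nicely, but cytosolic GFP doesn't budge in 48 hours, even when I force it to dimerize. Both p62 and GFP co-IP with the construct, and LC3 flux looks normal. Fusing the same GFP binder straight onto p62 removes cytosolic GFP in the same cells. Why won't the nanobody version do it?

My best guess is that the nanobody recruits p62 but breaks up its oligomers. A binder at the C-terminal UBA domain can do this even though p62 polymerizes through its N-terminal PB1 domain. Capture needs many LC3-interacting motifs close together. A mitochondrion holds many p62 molecules together anyway, whereas a GFP dimer cannot. Your direct fusion can still oligomerize, and neither co-IP nor bulk LC3 flux tests clustering.

I would check these possibilities in order:

- The nanobody disrupts p62 assembly. Not every binder will, so run purified p62 on gel filtration with and without excess nanobody. Look for full-length p62 moving from the void toward the position of a PB1 mutant such as K7A/D69A. Compare p62 puncta and turnover with and without it, using 100 nM bafilomycin for four hours, though blocking ubiquitin binding could also reduce puncta. Then coexpress the nanobody alone with your working direct fusion. If clearance stops, switch to a binder that spares the LIR and preserves oligomers. Test each candidate, since distance from PB1 is no guarantee.
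- There is too much degrader. Excess construct binds GFP and p62 separately, which still gives both co-IPs. Titrate expression down over at least a tenfold range and look for improved clearance.
- Endogenous p62 cannot keep up. Your direct fusion also supplies extra p62, so see whether adding untagged p62 rescues clearance.

Try GFP on a highly multivalent scaffold such as ferritin, too. Clearance would support a need for clustered cargo, though failure wouldn't exclude it, as the density required is unknown. An mCherry-GFP reporter can reveal slow lysosomal delivery that ongoing synthesis masks.

If you simply need soluble GFP gone, fuse the binder to an E3 adaptor such as VHL or SPOP.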